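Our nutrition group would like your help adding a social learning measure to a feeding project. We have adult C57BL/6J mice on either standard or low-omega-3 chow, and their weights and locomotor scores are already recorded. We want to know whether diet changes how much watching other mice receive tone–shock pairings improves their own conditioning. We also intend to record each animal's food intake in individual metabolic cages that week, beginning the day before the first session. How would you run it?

Keep the observers with familiar cagemates all that week, and postpone the metabolic cages until testing is over. Living alone from just one day before observation weakens later fear acquisition in C57BL/6J mice, even though you might expect it to make them more attentive to others. Isolating both diet groups equally could still leave you less of an effect to compare. Meanwhile, weigh food by cage.

House about four compatible mice of the same sex and diet together for two to four weeks, with demonstrators housed elsewhere. Transfer each whole group to a fresh cage 24 hours ahead.

On day one, give every observer five minutes in the conditioning chamber with a single unsignaled, two-second, 0.5 mA shock. Then let it watch two demonstrators receive ten pairings at 120-second intervals, each shock ending a 30-second tone. Leave waiting mice outside the room, where distress calls cannot teach them. Reunite cagemates overnight.

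On day two, repeat the observation, hold the observer alone in a clean cage for about 15 minutes, and present five tones alone followed by five pairings.

Divide immobile time by scored time and multiply by 100, scoring all 30 seconds of unshocked tones and the first 28 of paired ones. Treat trials 1–6 as socially acquired fear, since no paired shock has yet arrived, and 7–10 as direct acquisition.

Within each diet, subtract the freezing of equally housed and primed controls whose demonstrators hear only tones. Compare those differences between diets, accounting for shared cages. Add an unpaired condition, since distress alone raises freezing, and pilot the shock intensity so that scores have room to rise.

The housing advice has only a small basis, in young mice from mixed cages. To verify it in your adults, cross housing with observation and test the interaction.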